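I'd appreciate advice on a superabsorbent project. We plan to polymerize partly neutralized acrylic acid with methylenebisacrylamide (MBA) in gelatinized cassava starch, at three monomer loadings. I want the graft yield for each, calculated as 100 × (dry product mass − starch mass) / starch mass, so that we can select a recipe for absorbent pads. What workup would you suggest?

The standard workup is to precipitate, wash and weigh, but that counts any unattached, crosslinked polyacrylate as graft because it cannot dissolve away. In cellulose/DMAc/LiCl with DMAEMA/MBA, at cellulose:monomer molar ratios of 1:3 and 1:5, separate particles give most of the washed product's PDMAEMA infrared signal. That is grounds for testing your starch system.

If your mixture stays fluid, take two equal portions and precipitate one directly. Dilute the other fivefold with a solvent that keeps starch dissolved. As starting conditions, centrifuge at 1,448 × g for 10 minutes and filter the supernatant through a 10–16 µm sinter, then precipitate. Wash, dry and weigh both alike.

Check the pellet for starch by infrared, because losing starch also lowers the weight. Retained polymer might merely be entangled. If the whole mixture sets solid, this separation cannot work, so call the result total polymer add-on.

With matching weights and a filtrate free of particles under dark-field microscopy, keep your simple workup. With a much smaller gain after separation, separate all three recipes and report any starch-bearing pellets alongside them.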